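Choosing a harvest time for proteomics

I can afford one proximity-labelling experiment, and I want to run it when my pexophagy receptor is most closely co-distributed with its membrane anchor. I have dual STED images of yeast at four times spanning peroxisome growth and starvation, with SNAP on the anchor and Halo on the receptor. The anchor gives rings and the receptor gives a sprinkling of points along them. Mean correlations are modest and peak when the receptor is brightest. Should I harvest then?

Repeat the time course with the anchor Halo-tagged in STED and the receptor GFP-tagged in confocal mode before you choose. A sprinkling of points reveals location, but mostly records which molecules happened to be labelled and detected. More receptor means less of this noise, so your peak could arise with no change in co-distribution.

Approximately, observed r equals true r × √(q1 × q2), with q being the share of each profile's variance that is real. Quadrupling the receptor's q would double r by itself.

1. Move Halo to the anchor and stain with silicon rhodamine. It generally labels more densely than SNAP, giving a better outline.
2. Record receptor-GFP confocally, before or interleaved with STED, and verify channel alignment. Each spot then pools more molecules and photons.
3. Pilot the time with the least receptor, keeping your Halo receptor strain to confirm location. GFP is favoured on signal quality, without a measured bias, so compare both yourself. Use dual STED for correlation only if both profiles are well labelled and reproducible. Repeated frames expose photon noise but cannot expose unlabelled molecules.
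4. Outline each peroxisome in STED, read both intensities along that path, and compute Pearson's r. Plot its distribution beside receptor intensity and beside values obtained by circularly shifting one profile.
5. Compare mean receptor intensity on exposed membrane and at peroxisome contacts. One coefficient conceals movement between them, and unresolved neighbouring membranes can inflate it.
6. Keep growth times consistent across replicates and compare similarly sized organelles, since single peroxisomes give way to clusters.

Harvest when r clearly exceeds the shifted values and its peak is not explained by brightness or clustering. This identifies co-distribution at roughly 250 nm. Near-zero values from dim or smaller peroxisomes leave the question open.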